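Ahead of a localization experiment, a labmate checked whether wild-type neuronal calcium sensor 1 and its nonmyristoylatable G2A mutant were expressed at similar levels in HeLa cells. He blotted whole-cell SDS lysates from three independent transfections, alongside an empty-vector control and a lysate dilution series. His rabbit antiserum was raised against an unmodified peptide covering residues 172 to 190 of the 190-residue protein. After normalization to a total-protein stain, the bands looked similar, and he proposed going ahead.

The immunogen comes from the C-terminus, about 170 residues from the myristoylated glycine. Myristate is a concern for detection when a serum was raised against an unmodified peptide near the N-terminus, because such a serum can miss the modified form even on a denaturing blot. Here the epitope is at the opposite end of an unfolded chain, so both forms should be detected alike. His ordinary reading of the blot is appropriate, and he can finish the analysis as usual.

1. Confirm that the band runs near the expected 22 kDa and is stronger than in the empty-vector lane. This establishes that he is measuring the transfected product.
2. Inspect the total-protein stain for bubbles and uneven transfer, since a local defect can distort a single band.
3. Use the dilution series to confirm that both the antibody signal and the stain fall within their linear ranges. Saturated bands can look equal when the amounts differ.
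4. Measure each band with a consistent box and subtract local background. Divide by the total-protein signal for that lane to correct for loading.
5. Subtract any normalized endogenous signal seen in the empty-vector control, so that the comparison reflects the constructs alone.
6. Divide the G2A value by the wild-type value within each transfection. Report all three ratios with their average and spread, treating the transfections as the independent replicates.

His use of whole-cell lysates also suits the question. The two proteins may distribute differently between membranes and cytosol, and direct lysis in SDS collects both pools.

If the ratios lie close to one, relative to the differences that would matter for imaging, he can report comparable expression and start the localization experiment with the constructs and antiserum he already has.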